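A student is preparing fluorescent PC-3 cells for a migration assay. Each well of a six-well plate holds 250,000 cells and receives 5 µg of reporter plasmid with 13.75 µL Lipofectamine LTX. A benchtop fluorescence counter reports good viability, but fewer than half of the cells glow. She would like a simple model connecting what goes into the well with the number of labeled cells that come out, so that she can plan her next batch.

A cell counts as positive only if it both receives plasmid and expresses it. For DNA dose D at fixed lipid, write the positive fraction as

f(D) = U(D) × E(D),

where U is the probability of uptake and E is the probability of detectable expression after uptake.

Adding DNA seems sensible if E never falls. But PC-3 senses foreign DNA, and its defenses probably lower E as D grows. Differentiating gives

f′ = U′E + UE′.

Once uptake saturates, U′ approaches zero and the negative second term dominates. Removing DNA then increases positives, and the optimum can lie around tenfold below customary doses.

To locate it, she should test 5, 2.5, 1.25, 0.5 and 0.25 µg in triplicate. Lipid stays at 13.75 µL to preserve delivery. Carrier is excluded because it would count toward the DNA being sensed. At 24 and 48 hours, she should check brightness, compute f × viable count, and select the lowest dose on that plateau.

The mechanism remains a hypothesis, as the changing lipid-to-DNA ratio could improve U instead. Her measured curve decides the dose either way.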